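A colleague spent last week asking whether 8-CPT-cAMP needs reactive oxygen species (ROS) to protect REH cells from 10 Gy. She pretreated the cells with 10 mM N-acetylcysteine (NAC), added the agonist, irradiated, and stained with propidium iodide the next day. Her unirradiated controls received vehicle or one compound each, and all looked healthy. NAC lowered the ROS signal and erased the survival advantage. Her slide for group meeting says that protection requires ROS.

The slide rests on a missing control, which is NAC plus 8-CPT-cAMP without irradiation. Although B-cell precursor leukemia cells tolerate each separately, the mixture can be expected to kill a third or more at her NAC dose. That could account for the vanished advantage. Her lower ROS signal does not settle the matter, because ascorbate also removes ROS and causes no such apoptosis. Neither background subtraction nor an untested lower NAC dose is a dependable repair.

She should switch to 100 μM ascorbate and first verify that adding it to the agonist is no more toxic than either alone. She can then pretreat for an hour, add 100 μM agonist, and irradiate after 45 minutes, keeping unirradiated partners for vehicle, each compound, and the mixture. ROS should be read at two hours and viability at 24.

For each treatment, radiation-specific killing is 1 − (irradiated viability / matched unirradiated viability). Her claim gains support only if ascorbate lowers ROS and shrinks the agonist's reduction of that value. A second compatible scavenger should then confirm it.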